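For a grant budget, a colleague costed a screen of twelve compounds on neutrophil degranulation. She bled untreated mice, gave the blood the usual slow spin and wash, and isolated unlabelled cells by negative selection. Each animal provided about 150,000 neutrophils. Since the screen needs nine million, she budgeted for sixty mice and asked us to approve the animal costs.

Review: The sum is right, but it builds in a potentially avoidable loss. Her wash leaves neutrophil-bound platelets in place, and such aggregates come through selection poorly. She should seek approval to deplete platelets with intravenous anti-GPIbα, about 2 µg/g, several hours to a day before collection. This could cut animal numbers by half or more. Downstream harm has not been reported, but the data are scant. She should test recovery, activation and degranulation alongside isotype controls, then budget from nine million divided by her measured cells per donor.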